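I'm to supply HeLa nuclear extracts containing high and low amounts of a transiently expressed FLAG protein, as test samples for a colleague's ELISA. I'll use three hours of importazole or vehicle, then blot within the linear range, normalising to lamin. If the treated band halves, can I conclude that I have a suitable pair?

Saturation would be the usual objection, but I'll be within the linear range.

The drug does act on cells that generate my signal, which can make me blame the wrong process. Calcium chelation similarly mimics membrane protection by keeping the damage marker galectin-8 away. Importazole can reduce total transfected protein, though labs differ, so a claim about import would need a same-tag, non-nuclear control and whole-lysate checks.

My claim is only about what's in the tube. Less protein made and less imported both give an extract that really contains less.

So yes, I'd have my pair. I'll fractionate as usual, match the extracts by lamin, label them with their measured relative FLAG content, and hand them over.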